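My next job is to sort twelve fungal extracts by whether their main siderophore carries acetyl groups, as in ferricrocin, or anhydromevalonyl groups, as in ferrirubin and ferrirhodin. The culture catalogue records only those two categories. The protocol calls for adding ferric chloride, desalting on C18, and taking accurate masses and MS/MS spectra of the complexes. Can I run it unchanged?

Excess iron salt won't foul the spray, given the desalting. I do notice two isomers among the targets, and isomers measured in an uninformative form can get merged under one name. These two fragment similarly with iron bound. Only after its removal does the trans form stand out by expelling hydroxyornithine (130.074 Da) with its acyl groups intact, while the cis form mostly sheds acyl groups (112.052 Da).

Would merging them alter any entry? Both belong in the same category, and ferricrocin is about 240 Da lighter than either. Stripping the iron would tell me the geometry, which can't move an extract from one category to the other. I'll measure the complexes as planned and enter either isomer as "anhydromevalonyl".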